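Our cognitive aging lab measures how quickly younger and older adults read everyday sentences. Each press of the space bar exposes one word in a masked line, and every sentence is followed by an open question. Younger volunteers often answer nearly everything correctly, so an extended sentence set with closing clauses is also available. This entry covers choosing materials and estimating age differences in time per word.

1. Give both age groups the same sentence set. Extended sentences can make the shared words roughly 25% faster despite poorer recall, so giving them only to younger adults could exaggerate age-related slowing.
2. Collect a new baseline whenever length changes. Scoring only the opening words is no remedy, because they can speed up too.
3. Keep trial counts, fillers and question proportions fixed, because readers adapt to practice and to what is asked.
4. If both sets are needed, randomize them within each age group. The evidence for the length effect is incidental, and its size may differ in your volunteers.
5. Estimate it on shared words in each age group with log(RT) ~ length * trial + (1 | participant) + (1 | item). Standardize trial and code short as −0.5 and long as +0.5, so the length coefficient b gives 100 × (exp(b) − 1) percent. Do not residualize within participants, which erases group differences.
6. Refit without formerly final words, since they lose their end-of-sentence pause when a clause follows.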